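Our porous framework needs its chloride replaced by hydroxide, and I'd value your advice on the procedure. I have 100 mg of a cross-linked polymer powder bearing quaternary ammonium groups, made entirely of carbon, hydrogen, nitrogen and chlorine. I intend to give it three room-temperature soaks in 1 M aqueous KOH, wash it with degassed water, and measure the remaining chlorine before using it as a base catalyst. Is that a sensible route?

Go ahead with KOH. The framework that calls for a different base is Co2Cl2(bbta), where KOH can leave significant Co(OH)2. That observation comes from sparse diffraction evidence and varies between labs, so people making that material use ammonia and check their powder patterns. Whether the cobalt comes from the framework itself or from leftovers in its pores, the impurity needs a metal source, and your polymer has none. Do your three KOH soaks, wash with degassed water until the washings are neutral, and measure chlorine as planned.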